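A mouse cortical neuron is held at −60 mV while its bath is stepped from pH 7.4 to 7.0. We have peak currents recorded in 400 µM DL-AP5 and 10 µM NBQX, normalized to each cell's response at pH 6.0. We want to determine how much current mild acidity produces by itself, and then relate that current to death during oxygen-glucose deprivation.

The usual calculation treats whatever survives receptor blockade as the unmodified acid response. However, L-AP5 in the racemate directly potentiates the acid-sensing channel ASIC1a, as glutamate, aspartate, AMPA and NMDA also do.

To see the consequence, write activation as I/Imax = 1/[1 + 10^(n(pH − pH50))], where pH50 gives half-activation. Take an illustrative Hill coefficient n = 3, and let a potentiator move pH50 from 6.7 to 6.8. At pH 7.0, the fraction rises from 0.11 to 0.20. At pH 6.0, both fractions exceed 0.99. The numerator nearly doubles while the reference stays fixed, so normalization preserves the error.

It follows that we should record again in 50 µM D-AP5, which lacks this action. Since only pH − pH50 enters the equation, solutions must also match within 0.02 units.

During deprivation, even non-potentiating blockers can raise glutamate, restoring the shift and worsening ASIC-dependent death. Interpreting absent protection therefore requires vehicle and D-AP5 groups in both wild-type and ASIC1a-knockout cultures.

These premises have little independent confirmation, so compare the isomers directly and measure medium glutamate.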